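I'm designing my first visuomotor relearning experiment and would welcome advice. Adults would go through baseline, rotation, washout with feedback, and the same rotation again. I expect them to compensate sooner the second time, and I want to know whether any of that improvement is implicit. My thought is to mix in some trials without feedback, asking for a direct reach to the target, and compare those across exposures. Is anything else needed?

Use aim reports in place of those trials. Mixed-in probes can rise sooner during relearning even though the aftereffect ends up smaller. Only narrow, retrospectively noticed effects back that observation, but you should not rest a claim of implicit savings on such a rise.

Before each reach, have participants indicate where they intend to move, for example on a ring of landmarks. Calculate implicit adaptation as hand angle minus reported aim, and compare the same early window in both exposures. Close each exposure with 10 cycles of straight reaches without feedback, keep the pauses equal, and compare the first of those cycles. Expect quicker overall compensation alongside an aftereffect reduced by roughly 3–5°.

That reduction needs its own control, because washout feedback suppresses subsequent adaptation, and lengthy accurate-feedback practice weakens even initial learning. Add a group that receives as many accurate-feedback trials as your main group gets in baseline and washout together, then meets the rotation once. Attribute to prior exposure only the difference between that group and your relearners.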